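Rare G-to-U changes can pepper viral RNA sequenced from the blood fed to laboratory mosquitoes. They probably reflect oxidation, but they pass quality filters, so the starting population looks more varied than it is.

In young mouse cortex, fluorescent spots marking presynaptic sites wander along axons. Comparing daily images records one moved spot as both a loss and a gain. In each case, the analysis has no category for a difference that isn't new biology.

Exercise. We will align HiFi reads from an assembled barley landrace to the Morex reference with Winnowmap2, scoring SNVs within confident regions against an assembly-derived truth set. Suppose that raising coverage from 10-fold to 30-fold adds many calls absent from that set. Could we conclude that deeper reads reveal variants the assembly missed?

Solution. That conclusion treats every extra difference as real, although systematic errors also gain support as data accumulate. Reads from repeats missing in Morex may align confidently to other copies, mistaken in identity like the moved spots and passing filters like the altered bases. Diversity would be overstated.

In maize, such mismapping can cost more than polyploidy does elsewhere. Limited evidence also puts Winnowmap2's F1 below minimap2's in divergent plants, although they tie in humans. For barley, both are suspicions to check. Simulate reads from the assembly at both depths and run each aligner, then repeat with only reads originating mostly in one-to-one regions. Simulated reads contain no variants that the assembly missed, so an excess that vanishes on filtering points to mismapping.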